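Whatever we put into living tissue to measure it may also change it, controls included.

Antibody used to label a protein leaving endothelial cells traps it at the exit. Add an actin-disrupting drug, and secretory granules fuse with each other far more often, probably because membrane retrieval stalls. Neither agent does much alone, so the drug wrongly gets the credit.

In fly pupae, the actin marker Utrophin-GFP slows migrating fat cells, probably by stabilizing their skeleton. Another marker, GMA-GFP, alters speed for unknown reasons while giving normal pictures. In both fields, the reading belongs to tissue and probe together.

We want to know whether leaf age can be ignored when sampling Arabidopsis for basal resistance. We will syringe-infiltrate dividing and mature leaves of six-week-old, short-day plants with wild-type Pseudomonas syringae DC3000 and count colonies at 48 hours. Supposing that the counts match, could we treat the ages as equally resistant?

Here too, every sample meets an agent that acts on the process being measured, and it need not affect all groups equally. The bacterium is our probe, and defense corresponds to secretion or migration. If it weakens the better-defended leaves most, we will pool unlike tissues. Since we cannot count growth without bacteria, we must exchange the probe.

Wild-type DC3000 can grow equally at both ages although a coronatine-deficient mutant grows more in young leaves. Its coronatine probably hides the difference by suppressing salicylic acid defenses. Labs report mixed results, so check before pooling.

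1. Infiltrate an existing coronatine-deficient strain and its parent separately at OD600 0.0002 in 10 mM MgCl₂.
2. Confirm matching day-zero counts.
3. At 48 hours, take eight four-disc samples per age and strain, in each of three experiments.
4. Test the age × strain interaction, and keep the ages separate if the mutant distinguishes them.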